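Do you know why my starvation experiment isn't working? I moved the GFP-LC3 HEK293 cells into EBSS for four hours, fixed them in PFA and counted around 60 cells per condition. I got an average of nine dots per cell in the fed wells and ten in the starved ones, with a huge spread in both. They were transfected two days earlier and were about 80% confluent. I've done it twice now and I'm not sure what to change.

My best bet is the transient transfection. Overexpressed GFP-LC3 forms aggregates, and transfection itself can induce autophagy, which would explain both the high fed count and the spread. These are the causes I'd address, in order:

1. Expression is too high and uneven. Use three- to fivefold less DNA and score only dim cells within a fixed intensity range. A stable, low-expressing pool is the lasting fix.
2. The fed cells are already stressed. Aim for 50–60% confluence and give fresh complete medium two hours beforehand.
3. Autophagosomes are being cleared as fast as they form, since GFP fades in acidic lysosomes. Starve for one to two hours, with and without 100 nM bafilomycin A1.
4. Leftover medium is blunting starvation. Rinse twice with warm EBSS, using poly-lysine-coated coverslips so the cells stay put.

Next time, run fed and starved cells for two hours, each with and without bafilomycin, alongside untransfected cells stained for endogenous LC3B after cold methanol fixation. If only the untransfected cells respond, blame the reporter. If starvation raises counts only with bafilomycin, turnover was hiding the response. If neither responds, try 250 nM Torin 1 as a positive control and check by LC3-II blot.

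Your existing images may already help: plot dots against GFP brightness per cell, and see whether the brightest cells account for the spread.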